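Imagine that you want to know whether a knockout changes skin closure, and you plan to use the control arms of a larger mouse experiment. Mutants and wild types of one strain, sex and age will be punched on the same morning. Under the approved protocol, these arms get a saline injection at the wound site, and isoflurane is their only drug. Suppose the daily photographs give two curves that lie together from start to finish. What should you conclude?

Compare the curves as you normally would, and take the answer at face value. With the genotypes concealed, turn each measurement into a fraction of that wound's original area. Then estimate the difference between groups, with its confidence interval, for the first five days and for the entire course.

Some of you will have paused at the injection. There is a situation in which an injection makes overlapping curves misleading, and that is when the syringe holds bupivacaine. That local anaesthetic holds back early closure in adult male 129 mice, and it can make transglutaminase 2 knockouts look like wild types. Not every lab gets the same result, so its users need to test it against saline in their own model and leave it out of genotype comparisons.

Now look at what our syringe holds. It is saline. These mice never encounter a local anaesthetic, so none is present to act on their inflammatory cells, their nerves or their wound edges. Given a narrow interval around zero, you write that the knockout has no detectable effect on closure in these mice.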